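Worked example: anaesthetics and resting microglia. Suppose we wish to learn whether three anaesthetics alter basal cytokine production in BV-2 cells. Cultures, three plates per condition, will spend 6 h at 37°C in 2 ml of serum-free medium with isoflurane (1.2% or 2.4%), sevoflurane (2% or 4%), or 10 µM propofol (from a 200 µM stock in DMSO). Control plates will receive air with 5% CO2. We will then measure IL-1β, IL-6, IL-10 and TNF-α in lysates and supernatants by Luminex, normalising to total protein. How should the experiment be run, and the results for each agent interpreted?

Volatile anaesthetics enter the medium from the gas phase, whereas propofol arrives with its solvent. Diluting 200 µM to 10 µM means adding 100 µl of stock per 2 ml, giving 5% DMSO, about fifty times the customary 0.1%. Six hours at that concentration is likely to disturb membranes, alter inflammatory signalling and injure some cells. The controls contain no DMSO, and normalising to protein cannot correct for it.

We should therefore prepare a 20 mM stock, add 1 µl per plate, and include a matching 0.05% DMSO control. Deliver the volatile agents in humidified air with 5% CO2, monitor their concentrations, and give control plates the same gas flow. Check viability and repeat on separate days.

Isoflurane and sevoflurane can then be compared with the gas control, and propofol with its vehicle. Lysates report cell-associated cytokine and supernatants report release, although resting levels near the detection limit may conceal decreases. With the original stock, the volatile comparisons remain interpretable, but no change in the propofol plates could be attributed to propofol.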